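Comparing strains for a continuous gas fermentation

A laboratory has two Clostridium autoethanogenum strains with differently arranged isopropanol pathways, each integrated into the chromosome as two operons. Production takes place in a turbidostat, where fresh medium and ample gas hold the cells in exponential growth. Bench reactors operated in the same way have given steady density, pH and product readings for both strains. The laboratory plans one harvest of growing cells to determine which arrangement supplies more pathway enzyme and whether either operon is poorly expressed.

A sample should represent the cells that make the product. In batch processes that keep producing after growth, this favors early stationary phase, since initially similar strains can diverge and plasmid expression can decline under selection. Here the production culture is held in exponential growth and never reaches stationary phase. The planned harvest is therefore appropriate, and the comparison proceeds in the ordinary way.

1. Establish three independent cultures of each strain at the production density. Use the same medium, gas supply and pH control throughout. Any antibiotic exposure should also be equal, because differences in culture conditions can be mistaken for differences between strains.

2. Follow optical density, pH and isopropanol until the readings settle, using the existing reactor records as a guide. Sample while the turbidostat is running normally.

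3. Withdraw 15–50 mL from each culture, choosing a larger volume for a low density set point. Chill it and centrifuge at 4,000 × g for 10 minutes at 4 °C. Keep the pellet at −80 °C and retain the supernatant for product analysis.

4. Determine the amount of each pathway enzyme using peptide standards, and report it in nanograms per microgram of soluble protein. Include a native carbon-fixation enzyme for reference, bearing in mind that its abundance can also vary.

5. Add the enzyme values within each operon, and then across the pathway. Both sums are needed, since one strongly expressed operon can mask a shortage from the other. Where expression is unexpectedly low, examine the integrated genes for deletions.

6. Set the expression ranking beside the isopropanol results, taking account of any difference in dilution rate. Enzyme abundance does not guarantee output, so measured production decides any disagreement.

The resulting values describe the strains in the state in which they will be used. Letting the reactors run to a plateau for a further harvest would not improve this choice.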